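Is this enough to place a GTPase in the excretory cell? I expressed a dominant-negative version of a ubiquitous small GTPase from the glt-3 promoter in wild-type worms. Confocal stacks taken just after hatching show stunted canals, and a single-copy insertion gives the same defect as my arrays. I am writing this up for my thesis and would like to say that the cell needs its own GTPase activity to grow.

Image your promoter's reporter across embryogenesis first, then confirm with a cleaner driver such as T28H11.8. Both glt-3 and pgp-12 reporters appear in other embryonic tissues, so your construct might be inhibiting neighbors. Single-copy insertion does not exclude that. As with rescue from these promoters, autonomy remains plausible but unproven. Alternatively, ZF1-tag the endogenous GTPase and express ZIF-1 from the verified driver. Check hatching and canals with the tag alone, since the embryo's own ZIF-1 clears tagged proteins from early somatic cells. Cross in zif-1(gk117) if those cells need the GTPase.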